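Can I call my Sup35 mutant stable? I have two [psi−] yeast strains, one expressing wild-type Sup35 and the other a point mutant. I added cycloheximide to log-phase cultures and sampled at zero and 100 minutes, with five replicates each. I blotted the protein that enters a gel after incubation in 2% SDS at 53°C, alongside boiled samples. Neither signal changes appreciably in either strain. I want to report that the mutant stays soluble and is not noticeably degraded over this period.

Best answer: Yes, that is the right reading.

A flat soluble signal needs more thought when cells contain prion aggregates. Those keep capturing monomer after translation stops, so soluble Sup35 falls in weak [PSI+] variants. A mutant that holds the level steady there may be releasing enough protein to cancel the fall. You would then compare its after/before ratio with the wild-type ratio and check that inhibiting Hsp104 restores the decline.

Your strains are [psi−], so they have no Sup35 prion aggregates to capture or release monomer. You can analyze this as an ordinary stability experiment, and a guanidine arm is unnecessary.

For each culture, divide the 100-minute signal by the starting signal, separately for soluble and boiled samples. Make sure that loading is comparable, that the bands are within the linear range, and that the cycloheximide stopped growth. Report the mean ratios with confidence intervals. Values close to 1 mean that there was no detectable loss of solubility or total protein. Limit the claim to 100 minutes, since slower turnover could go unseen.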